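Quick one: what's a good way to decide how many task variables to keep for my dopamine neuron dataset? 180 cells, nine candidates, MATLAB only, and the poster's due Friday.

Use cross-validated regression with backward elimination, and keep the smallest set of variables whose held-out error is within one standard error of the best model's.

Take each cell's firing rate in a window chosen beforehand, z-score the rates and continuous predictors, and make ten folds with cvpartition, reusing them for every model. Fit all nine variables with fitlm or backslash, drop the one whose removal hurts least on average across cells, and repeat. Plot mean held-out R squared against the number of variables, and you have your poster panel. Base the standard error on each cell's difference from the best model, since cells vary so much in overall fit.

Run corrcoef on the predictors first. Pairs correlated above about 0.8 will be hard to separate, so describe the winner as standing in for both. Watch especially for reward, expected value and prediction error, because the third is the difference of the other two and they can't all go in together.

If you expect different cells to track different things, run lasso per cell with 'CV' set to 10, take Index1SE, and report the fraction of cells keeping each variable. With time to spare, bootstrap the cells to see how often the same set wins.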